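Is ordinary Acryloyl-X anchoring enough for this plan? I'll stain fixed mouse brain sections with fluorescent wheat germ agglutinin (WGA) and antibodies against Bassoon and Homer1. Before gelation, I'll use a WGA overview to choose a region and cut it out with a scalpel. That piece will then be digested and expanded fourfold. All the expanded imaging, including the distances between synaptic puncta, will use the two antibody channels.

Yes, it is. Anchoring becomes a concern when you need to see WGA after expansion, because its signal is poorly retained in mouse brain with the standard treatment. Results differ between labs, so someone in that position should compare their usual stain with biotinylated WGA held by streptavidin acrylamide, including a no-WGA control.

Your WGA has finished its job once you cut out the region. Losing it afterward cannot change distances measured between antibody puncta. Take the overview, trim the tissue, and go ahead with Acryloyl-X as planned.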